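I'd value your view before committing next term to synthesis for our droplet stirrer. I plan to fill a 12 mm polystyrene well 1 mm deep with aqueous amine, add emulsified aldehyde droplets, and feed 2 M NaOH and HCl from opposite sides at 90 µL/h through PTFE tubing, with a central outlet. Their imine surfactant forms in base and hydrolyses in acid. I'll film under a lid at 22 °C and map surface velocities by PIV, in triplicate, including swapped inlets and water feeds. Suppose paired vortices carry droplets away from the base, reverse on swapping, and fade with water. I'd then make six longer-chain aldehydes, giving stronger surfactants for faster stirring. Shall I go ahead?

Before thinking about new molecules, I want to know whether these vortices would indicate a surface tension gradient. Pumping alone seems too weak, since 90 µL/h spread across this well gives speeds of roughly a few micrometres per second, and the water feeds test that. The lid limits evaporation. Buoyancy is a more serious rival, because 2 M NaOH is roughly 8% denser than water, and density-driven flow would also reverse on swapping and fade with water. Can the direction rule it out? Base sinking in a simple channel would pull the surface towards its inlet. Here, though, the acid sinks too, the wall is round and liquid leaves at the centre, so I would not trust that prediction. Nor can I dismiss it on size, since a density contrast of several percent in a layer 1 mm deep can drive hundreds of micrometres per second before dilution. Neutralisation adds heat and salt gradients as well.

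So the feeds alone might produce your vortices, and neither control would tell you. If they do, a term spent making stronger surfactants could leave the stirring unchanged. The useful test is to prevent imine formation while leaving the feeds as they are.

I would hold the synthesis and run the same acid and base feeds once without amine and once without aldehyde, at unchanged depth and rate. Use inert tracers to compare speeds with the full system. Circulation that survives both omissions does not need the imine, so commit the term only if it weakens substantially in both.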